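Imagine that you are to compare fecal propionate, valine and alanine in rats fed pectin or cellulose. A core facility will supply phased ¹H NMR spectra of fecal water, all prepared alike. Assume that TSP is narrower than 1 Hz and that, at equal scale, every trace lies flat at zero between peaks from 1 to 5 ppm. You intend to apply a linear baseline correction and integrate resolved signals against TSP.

Question 1. When does routine integration mislead in this kind of work?

It misleads when peaks rest on a broad background that differs among samples, as happens with unfiltered fecal water and Bligh–Dyer extracts from rats and chickens. The extra area is counted as metabolite, and weak signals suffer most. Passing fecal water through a washed 3 kDa filter is then the default remedy.

Question 2. Which detail tells you whether that applies here?

The baselines all lie flat at zero across 1–5 ppm, where the background would mainly appear. There is therefore no extra area under the peaks. Sharp TSP is also needed, but would not have settled the matter alone, because background can accompany a narrow reference line.

Question 3. How should you analyze these spectra?

Follow the original plan, since further filtration or background subtraction has nothing to correct. Divide each peak area by its proton count, divide that by the TSP area per proton, and multiply by the TSP concentration. Allow for dilution and fecal mass, then compare the diets.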